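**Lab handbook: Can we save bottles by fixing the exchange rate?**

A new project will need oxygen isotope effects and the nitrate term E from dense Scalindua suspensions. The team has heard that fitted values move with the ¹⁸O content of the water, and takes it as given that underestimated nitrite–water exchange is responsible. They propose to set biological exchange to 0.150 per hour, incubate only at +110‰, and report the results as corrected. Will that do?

Most people would try raising the exchange rate first, but it does not correct everything. Underestimated exchange probably explains the reduction drift. The oxidation drift has no established cause, persists at 0.150 per hour and passes into E.

1. Keep four waters in triplicate, such as unlabelled, +26, +57 and +110‰, because one water cannot show a remaining trend.
2. Share each biomass batch among them, so that batch differences don't masquerade as label effects.
3. Fit bottles separately with exchange included, because early pooling can conceal drift.
4. Plot the effects and E (⅔ oxidation plus ⅓ water incorporation) against water δ¹⁸O. This shows which estimates move, though it repairs none.
5. If they move, refit every water at 0.108, 0.120, 0.132, 0.150 and 0.180 per hour to test sensitivity. A flat reduction trend at 0.150 still leaves a few per mil of scatter and is not a measurement of exchange.
6. Pool only precise estimates that agree and do not just restate their priors. Report the rest by water and carry their range, so that later users inherit the real uncertainty.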